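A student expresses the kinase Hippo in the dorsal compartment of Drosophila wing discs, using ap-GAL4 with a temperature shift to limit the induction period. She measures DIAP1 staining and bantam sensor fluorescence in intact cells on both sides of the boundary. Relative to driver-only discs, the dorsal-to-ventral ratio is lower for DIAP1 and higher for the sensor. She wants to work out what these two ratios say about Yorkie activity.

Start with how each signal is made. At steady state, abundance equals production divided by the removal rate constant. For Yorkie activity Y, write DIAP1 protein as D = a × f(Y) and bantam activity as B = b × g(Y). Here f and g are transcription rates that rise with Y, while a and b collect everything else, including processing and turnover. Since bantam represses its sensor, fluorescence rises as B falls.

Lower D and B can therefore arise from lower Y, or from a and b falling together. The second possibility matters under TOR hyperactivation, which can lower both products without detectable loss of Yorkie activity. Separating the possibilities then requires transcriptional reporters and, if readouts conflict, enhancer occupancy.

This student, however, expressed Hippo. Hippo activates Warts, which phosphorylates and inhibits Yorkie, so her manipulation acts on Y through the core pathway. The usual reading applies.

She should divide each disc's dorsal-to-ventral ratio by the mean control ratio, treat discs as replicates, and report the lower DIAP1 and brighter sensor as evidence of reduced Yorkie activity.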